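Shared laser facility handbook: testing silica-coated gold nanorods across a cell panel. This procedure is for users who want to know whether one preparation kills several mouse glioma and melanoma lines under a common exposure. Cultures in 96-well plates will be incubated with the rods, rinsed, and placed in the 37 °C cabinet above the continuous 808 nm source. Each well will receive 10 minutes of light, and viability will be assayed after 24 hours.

1. Set aside any power chosen at room temperature. In at least some lines of these types, exposures that preserve viability on the bench are damaging at 37 °C without particles, which would inflate the apparent effect of your rods.
2. Do not approve a setting by bench probe. Medium may warm just 2 °C there while a third of that output harms sensitive cells in a heated setup.
3. Prepare rod-free wells of every line and equilibrate them in the cabinet, arranged exactly as for treatment. This is the essential step, because the limit must hold for each line under working conditions.
4. Apply a series from 0.5 to 2.5 W, for 10 minutes per well. Space the settings closely, since the margin can be narrow.
5. Assay at 24 hours against unirradiated wells from the same cabinet, so that holding conditions cannot explain a difference.
6. Identify the line whose viability declines at the lowest power, as it limits the shared exposure. Treat the whole panel below that power, with laser-only wells for each line every time.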